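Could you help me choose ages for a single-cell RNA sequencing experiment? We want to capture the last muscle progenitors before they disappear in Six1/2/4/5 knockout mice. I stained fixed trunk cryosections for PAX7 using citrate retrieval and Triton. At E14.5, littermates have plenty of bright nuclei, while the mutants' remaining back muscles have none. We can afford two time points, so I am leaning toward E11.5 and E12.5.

Recheck that zero before choosing, because you may be sampling too early. Deleting upstream regulators can leave progenitors with too little PAX7 for a stain that works in littermates.

Put spare mutant sections in acetone at −20°C for 10 minutes, then air-dry for 10 minutes before blocking. Evidence for this treatment is limited, so compare acetone, citrate and both on adjacent back muscle sections, with no-primary controls. Restain both genotypes, including later ages, with whichever best reveals specific mutant nuclei. Then sequence at the last age with detectable progenitors and one before it.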